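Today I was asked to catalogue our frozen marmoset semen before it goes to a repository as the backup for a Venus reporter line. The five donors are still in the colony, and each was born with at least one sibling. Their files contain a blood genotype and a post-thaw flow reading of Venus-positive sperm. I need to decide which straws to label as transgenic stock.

My label promises that these straws can restore the line, and neither record proves that. Marmosets share blood stem cells as fetuses, so the blood genotype could be a sibling's. A non-carrier's sperm can also glow, perhaps a third of them, without detectable transgene DNA. That effect is poorly documented, so I have no safe threshold and must test every donor.

I'll thaw a straw from each for sperm PCR, alongside known positive and negative DNA. I'll also request skin, grow fibroblasts, freeze and thaw them, and give them at least five more days in culture to lose the blood-derived cells. Then I'll amplify the transgene and a host gene. A female with a male twin will be my depletion check, since her treated cells should have no SRY.

Two positives earn the transgenic label. Two negatives mean the straws are no backup, whatever the cytometer said. Anything faint or inconsistent waits for PCR on purified sperm, free of immune cells. I won't list fluorescence as a transmission rate.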